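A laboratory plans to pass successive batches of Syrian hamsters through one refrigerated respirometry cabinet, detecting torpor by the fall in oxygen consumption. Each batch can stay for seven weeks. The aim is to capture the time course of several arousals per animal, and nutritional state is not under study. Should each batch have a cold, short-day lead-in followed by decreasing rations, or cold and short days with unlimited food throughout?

Choose rations. Usable recording time equals cabinet time minus time to onset, whatever instrument detects torpor.

Cold and short days alone take about thirteen weeks, leaving nothing from seven. Three weeks at 5 °C with 8 hours of light, followed under those conditions by 10, 5 and then 3 g of food daily, takes about a month in one outbred stock. That leaves roughly two and a half weeks.

Those weeks yield arousals only if cycling continues. Pilot the complete schedule in 115–135 g hamsters beside fed controls, with rescue criteria, and adopt it if oxygen traces show early entry and repeated arousals.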